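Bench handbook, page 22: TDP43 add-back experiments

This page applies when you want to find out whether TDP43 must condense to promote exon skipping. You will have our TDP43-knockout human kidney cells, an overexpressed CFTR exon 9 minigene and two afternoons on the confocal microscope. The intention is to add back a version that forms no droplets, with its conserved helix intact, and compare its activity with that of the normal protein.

1. Replace only the phenylalanines in the disordered region with serine, keeping the tryptophans, tyrosine and helix. In HEK-293T cells this blocks visible condensation and largely preserves splicing. Replacing all the flanking aromatics impairs the reporter almost as much as deleting the C-terminal domain. That is at least partly because two tryptophans contribute separately from droplet formation, so the loss cannot be blamed on missing droplets.

2. Image a construct with GFP in place of the RNA recognition motifs 24 hours after transfection. Score droplets against nuclear fluorescence, because condensation depends on concentration.

3. Measure reporter skipping with full-length protein in the knockout cells. Include wild type and a C-terminal deletion at matched expression to mark normal and impaired activity.

4. Run RT-PCR for ATG4B and GPSM2 in stable lines with 2–4 µM nuclear TDP43. Mutants that fail on the reporter can retain substantial endogenous activity.

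5. Expect a small reporter deficit and roughly wild-type cryptic exon skipping. On that result, report that these splicing events do not require bulk condensation.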